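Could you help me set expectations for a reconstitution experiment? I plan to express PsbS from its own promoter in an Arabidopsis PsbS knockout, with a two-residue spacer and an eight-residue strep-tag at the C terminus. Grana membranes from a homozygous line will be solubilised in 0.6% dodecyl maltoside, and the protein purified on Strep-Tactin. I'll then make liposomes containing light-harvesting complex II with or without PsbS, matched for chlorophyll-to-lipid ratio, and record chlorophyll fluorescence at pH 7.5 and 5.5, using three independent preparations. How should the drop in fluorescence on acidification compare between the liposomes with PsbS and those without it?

If I imagine this ending misleadingly despite matched chlorophyll-to-lipid ratios, my first suspect is the tag, because a protein can purify well yet be inactive. To erase the effect, those ten residues would have to disable most of the PsbS. But they extend a stroma-facing terminus, across the membrane from the lumenal glutamates that sense pH, and are unlikely to disturb helix packing. I think that risk is small, and restored non-photochemical quenching in the complemented plants would confirm function before purification.

Next I wonder about LHCII clustering, since it can quench at low pH without PsbS. To hide the difference, the control liposomes would need to be heavily quenched already. That is unlikely at modest protein density, and the pH 7.5 readings provide a baseline for each preparation. Mixed insertion orientation could also leave some PsbS unproductive, but I would expect that to shrink the effect without abolishing it.

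So I expect a clearly larger fractional drop in fluorescence with PsbS, and a small drop with LHCII alone. I would compare 1 − F(5.5)/F(7.5) within each preparation. The size will depend on the PsbS-to-LHCII ratio, and without zeaxanthin it will probably be more modest than quenching in leaves.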